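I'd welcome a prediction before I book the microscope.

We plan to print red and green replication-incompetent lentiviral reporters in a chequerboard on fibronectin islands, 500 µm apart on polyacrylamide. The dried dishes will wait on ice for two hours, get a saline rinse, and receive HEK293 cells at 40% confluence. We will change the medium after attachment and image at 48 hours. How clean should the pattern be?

You might fear that the cells will pile up and break away, but those mounds are a day-four problem and you image on day two.

I would look instead at the two occasions when you exchange liquid over something barely stuck down. An attachment good enough for assembly can fail once fluid is added or moved, and the readout then describes an arrangement you never intended. In skin testing, loosely weighted microneedles can lift out beneath a liquid reservoir, making a drug look unable to penetrate.

Your vulnerable objects are the dried vector and the cells that have just landed on it. Rinsing may sweep either onto the next island. Expect a risk of red cells in green squares and the reverse, which you might wrongly blame on the printer or on diffusion. I can't give a percentage, since the evidence is qualitative and that explanation is untested.

Drop both the saline rinse and the medium change. Each can increase cross-contamination with HEK293 cells, while undisturbed vector stays largely on its own island. Add the cells gently in complete medium, leave the dish still for 30 minutes at room temperature, and carry it smoothly to 37 °C in that medium. Leftover cells needn't be removed, because the repellent gel confines growth. Include vector-free islands, which should remain nearly dark.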